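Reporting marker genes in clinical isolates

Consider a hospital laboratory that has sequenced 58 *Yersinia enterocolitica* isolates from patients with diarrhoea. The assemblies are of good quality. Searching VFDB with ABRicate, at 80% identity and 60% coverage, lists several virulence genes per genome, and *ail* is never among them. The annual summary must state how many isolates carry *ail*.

Zero is not yet a defensible answer. Such a search can overlook all *Y. enterocolitica* carriers even while recognising other virulence genes and the *ail* of *Y. pseudotuberculosis*. A divergent reference from another species is the suspected cause, though this is unproven.

Test your installation by putting a confirmed *ail*-positive *Y. enterocolitica* genome, such as a biotype 4 strain, through the unchanged command. A missed control makes the negatives uninformative. Next, annotate each assembly and align candidates to same-species *ail*, which distinguishes it from relatives such as *ompX*. Until then, report carriage as undetermined.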